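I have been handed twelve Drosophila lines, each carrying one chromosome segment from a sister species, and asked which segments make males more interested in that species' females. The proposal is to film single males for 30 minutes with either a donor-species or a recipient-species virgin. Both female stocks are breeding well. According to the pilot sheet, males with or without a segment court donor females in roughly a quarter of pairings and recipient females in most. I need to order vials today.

Could a partial change in preference show up here? If males rejected donor females outright, one segment might shift their preference and still leave a score of zero, and I would need a milder target such as F1 females. But these males already court donor females about a quarter of the time, so an increase should be visible. I will use the two pure species as proposed. I will split each line's males evenly, subtract the fraction courting recipient females from the fraction courting donor females, and compare that difference across lines.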